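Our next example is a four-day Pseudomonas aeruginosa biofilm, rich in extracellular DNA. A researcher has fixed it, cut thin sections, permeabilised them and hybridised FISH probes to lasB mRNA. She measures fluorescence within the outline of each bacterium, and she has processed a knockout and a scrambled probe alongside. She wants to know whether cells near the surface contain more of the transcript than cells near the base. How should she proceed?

The RNA she is counting is inside the cells. Probe access calls for a partial DNase digestion when a transcript lies out in the matrix, bound to DNA fibres that cover it. Her targets are cytoplasmic, and ordinary permeabilisation has already opened the way to them. So she can use the sections as they are. She should subtract the background measured in her controls, plot intensity per cell against depth and compare surface with base across independent biofilms, keeping the microscope settings constant.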